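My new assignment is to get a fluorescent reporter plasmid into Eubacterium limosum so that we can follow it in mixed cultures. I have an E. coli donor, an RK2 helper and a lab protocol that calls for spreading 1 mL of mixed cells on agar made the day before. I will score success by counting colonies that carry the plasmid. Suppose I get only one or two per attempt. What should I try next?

I would look at the mating plates and the liquid I put on them. In helper-assisted matings into one Clostridium ljungdahlii strain, fresh agar and a large spreading volume each reduce the transconjugants recovered from a given number of cells. That isn't established for E. limosum, so it calls for a comparison here. I'll run our protocol alongside 100 µL of concentrated mixture on well-dried, anaerobic plates poured about two weeks earlier. With cell numbers and selection identical, I'll count transconjugants and switch if the aged-plate version gives more.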